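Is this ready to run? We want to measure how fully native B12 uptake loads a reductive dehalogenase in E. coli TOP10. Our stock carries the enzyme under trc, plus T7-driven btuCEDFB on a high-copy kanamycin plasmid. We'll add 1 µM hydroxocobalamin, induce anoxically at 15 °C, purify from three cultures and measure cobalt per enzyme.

Not quite, because your baseline contains the very machinery it is meant to lack, merely left without its driver. Disabling something often leaves a remainder that generous conditions can enlarge. An iron-sulfur enzyme missing one anchoring cysteine can work surprisingly well after its cluster is rebuilt, probably because excess iron and sulfur fill the weakened site.

TOP10 makes no T7 polymerase, but stray transcription across many plasmid copies might provide extra transporter. Your occupancy would then overstate native uptake.

In DH5α, such a helper can roughly double cobalt loading and activity. For TOP10 that is a suspicion, so run the helper beside its empty vector, three cultures each, and take your native figure from the empty vector. If you later want enzyme in quantity, start with trc in DH5α, which can substantially outperform BL21(DE3) even unassisted, and include the helper.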